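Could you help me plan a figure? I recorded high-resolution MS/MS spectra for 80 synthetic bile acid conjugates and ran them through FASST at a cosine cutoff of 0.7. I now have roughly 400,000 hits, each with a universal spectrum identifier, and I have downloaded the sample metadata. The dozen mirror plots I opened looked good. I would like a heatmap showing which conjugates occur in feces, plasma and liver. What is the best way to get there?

Your main job is to rescore all those hits before building the heatmap. FASST compares simplified spectra, which probably conceals peaks that argue against a match. Where a few shared fragments dominate, counts can be around ten times too high. Evidence across compound classes is thin, so measure your own loss. A dozen good plots cannot clean the remaining rows.

Send each identifier to a spectrum resolver and set aside failed retrievals. Using unfiltered, consistently scaled peak lists, pair query and hit peaks one-to-one within 0.02 Da. Compute Σ(aᵢbᵢ)/√(Σa² × Σb²), with paired peaks on top and all peaks underneath. Keep scores above 0.7 with at least three matched ions, then tune those limits on borderline plots. Tabulate survival for each conjugate.

Next, search your standards against established libraries at those thresholds, ignoring putative entries. Report the share of surviving hits whose query matches an isomer or another structure as your minimum ambiguity.

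Now join the metadata and plot sample counts, checking for instrument effects. Treat the identities as putative until you confirm them alongside standards.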